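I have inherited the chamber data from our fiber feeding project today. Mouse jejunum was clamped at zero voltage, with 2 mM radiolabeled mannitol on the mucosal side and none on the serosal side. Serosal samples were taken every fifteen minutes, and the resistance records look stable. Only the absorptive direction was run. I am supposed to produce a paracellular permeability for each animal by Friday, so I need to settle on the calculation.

I should divide each steady flux by the donor concentration and report that as paracellular permeability. This would mislead if a carrier also moved the solute, as happens with phosphate at low millimolar levels, where even a saturated transporter can supply much of the absorption. I would then need the opposite gradient to see whether the directions matched. But these animals were tested with mannitol, which has no appreciable active uptake in jejunum and crosses mainly between cells. One direction is enough, so I will use P = J/C, with C = 2 µmol/cm³.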